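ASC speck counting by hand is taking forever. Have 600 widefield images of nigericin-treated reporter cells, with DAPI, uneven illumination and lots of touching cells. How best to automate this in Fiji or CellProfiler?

Use CellProfiler and report specks per nucleus, which avoids needing accurate boundaries between touching cells.

Flatten each channel with CorrectIlluminationCalculate and CorrectIlluminationApply, using a smoothed function from all images. Find DAPI nuclei with IdentifyPrimaryObjects, using Otsu thresholding and shape declumping. For ASC, enhance speckles with EnhanceOrSuppressFeatures, then identify objects roughly 1 to 3 µm across (converted to pixels). Use a fixed threshold, because automatic ones find false specks in negative images.

For percent positive cells, expand the nuclei with IdentifySecondaryObjects and assign specks with RelateObjects. Check against about twenty hand-counted images, including untreated controls, then batch the rest and save overlays.

If nuclei still merge, StarDist in Fiji usually separates them, and Find Maxima can count the specks.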